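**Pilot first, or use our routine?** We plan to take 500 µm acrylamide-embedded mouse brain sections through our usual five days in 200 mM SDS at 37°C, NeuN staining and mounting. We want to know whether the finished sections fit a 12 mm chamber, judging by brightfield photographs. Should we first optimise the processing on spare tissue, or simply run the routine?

**Best answer:** Five days is a heavy treatment, and heavy treatments can yield less than moderate ones. Chemists tagging ketones in natural organic matter get less product from a large reagent excess than from a middling dose, for unknown reasons.

In sections like yours, antibody labeling can peak at one to two days and become shallower by three, probably through epitope damage. Labs disagree, so anyone measuring that labeling should check its depth at several clearing times.

Your NeuN may well suffer, but you are measuring a section's outline, which is the same whether the antibody binds or not. Run the routine, since those are the sections that the chamber must hold. Photograph them in their final mounting medium beside a scale, and compare the widest with 12 mm.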